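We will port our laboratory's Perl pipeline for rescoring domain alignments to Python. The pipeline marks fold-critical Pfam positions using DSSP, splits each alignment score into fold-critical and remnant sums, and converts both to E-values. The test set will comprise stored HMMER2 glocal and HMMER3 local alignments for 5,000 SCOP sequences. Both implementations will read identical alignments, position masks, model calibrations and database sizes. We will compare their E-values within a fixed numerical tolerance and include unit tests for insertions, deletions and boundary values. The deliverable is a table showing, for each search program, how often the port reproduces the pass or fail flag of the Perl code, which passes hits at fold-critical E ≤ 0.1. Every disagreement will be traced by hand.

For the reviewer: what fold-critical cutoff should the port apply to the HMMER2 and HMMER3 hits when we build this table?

The proposed table measures whether the Python code makes the same decisions as the Perl code, and the Perl code passes a hit at a fold-critical E-value of 0.1 or less. Any other rule in the port would produce disagreements even if the translation were perfect.

There is a reasonable temptation to treat the two search programs differently. HMMER2 glocal alignments span the whole domain model, whereas HMMER3 local alignments may omit some fold-critical positions, and the programs use different score statistics. The same nominal cutoff therefore need not give the same sensitivity or false positive rate. That would matter if the proposal claimed to compare their ability to detect homologs. Here, however, each program's hits are compared only with the same hits processed by the original code, so any miscalibration is shared by both sides. Using the SCOP labels to tune separate cutoffs would answer a different question and obscure the porting errors this table is meant to reveal.

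The other likely sources of confusion are already covered. Stored alignments and identical masks, calibrations and database sizes rule out differences arising from the inputs. Agreement on flags could conceal an arithmetic error if most hits lay far from the threshold, but the direct comparison of E-values should expose that. Mistakes in assigning positions around gaps are addressed by the insertion and deletion tests. Rounding could occasionally put two nearly identical values on opposite sides of 0.1, and the boundary tests and manual tracing will distinguish such cases from faults in the logic. I would expect a correct port to agree on all or very nearly all hits.

The port should apply fold-critical E ≤ 0.1 to both the HMMER2 and the HMMER3 hits, including equality, exactly as the Perl code does. I am confident in this choice and recommend proceeding as proposed.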